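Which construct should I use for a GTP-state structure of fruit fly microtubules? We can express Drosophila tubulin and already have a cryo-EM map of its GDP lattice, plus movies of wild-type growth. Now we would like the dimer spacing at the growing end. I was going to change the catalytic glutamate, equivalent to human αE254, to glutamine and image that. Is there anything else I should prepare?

Make the asparagine mutant too, and blend the two, starting near 20% glutamine mutant and 80% asparagine mutant. With human tubulin, the glutamine version alone polymerizes and nucleates too quickly, bends, and probably understates cap expansion twofold, despite being the smallest change. The human ratio may not transfer to flies, so scan 5–30% glutamine mutant at constant total tubulin and pick the blend that grows straight at your wild-type speed. Trust it only if nucleation, rigidity and protofilament count also resemble wild type. Image it undecorated, and call it a mimic.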